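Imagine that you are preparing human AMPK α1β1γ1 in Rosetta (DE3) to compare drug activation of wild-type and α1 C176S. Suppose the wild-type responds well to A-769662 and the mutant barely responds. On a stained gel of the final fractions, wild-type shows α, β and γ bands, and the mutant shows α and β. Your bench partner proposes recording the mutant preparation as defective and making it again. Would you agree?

There is a situation in which I would tell you to keep that tube. When C176S comes out of this host as an intact complex, it lacks detectable phosphorylation on β1-Ser108, while wild-type carries it on somewhat more than half its molecules. That phosphate stabilises the drug-binding pocket. An intact mutant can therefore look unresponsive to A-769662 and still be functional. You would show that by adding AMP with the drug, and you would match phosphorylation before comparing it with wild-type.

Now count the bands in our example. The mutant has two, and the missing one is γ. You set out to assay a three-subunit enzyme, and this tube does not contain it. The γ subunit also carries the regulatory AMP sites, so adding AMP is no way to vindicate this material. Whatever is on Ser108, phosphorylating or dephosphorylating it will not supply a missing protein.

So we troubleshoot in the ordinary way. First, record the preparation as incomplete and exclude its activity readings from the comparison. Second, sequence the expression construct, paying attention to the γ coding region and its translation signals. Third, run the whole-cell lysate, soluble fraction, pellet and column fractions on a gel, with a γ blot if necessary. That tells you whether γ was never made, was insoluble, or was lost during purification. Fourth, correct the step at fault and express the mutant again beside wild-type. Fifth, require all three subunits to elute together on gel filtration before you spend time on drug assays.

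Notice that our verdict concerns this preparation. One failed purification does not establish that the substitution prevents assembly. But your partner is right about the tube in front of you, so mark it defective and make a new batch.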